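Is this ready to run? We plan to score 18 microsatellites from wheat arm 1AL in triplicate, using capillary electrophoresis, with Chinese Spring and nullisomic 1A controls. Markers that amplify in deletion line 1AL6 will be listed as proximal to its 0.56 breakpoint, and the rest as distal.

Every call rests on one stock being exactly as described. Established lines have histories of their own, which can masquerade as findings. An inbred fly stock used as the sole control may itself hatch poorly, hiding a mutant's effect until a second control is added.

Your sole reference is 1AL6, and any distal sequence left in it would be listed as proximal. Triplicates would repeat the error, and the nullisomic can't expose it.

In fact, 1AL6 does keep some markers from the 0.61–1.00 bin, though why is unsettled. Add 1AL3 (0.61) and 1AL1 (0.17), and take your bins from them. Run several known distal markers too, verifying that each loss from a longer arm recurs in the shorter ones. Until then, record any marker that amplifies in 1AL6 as "1AL, bin unresolved".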